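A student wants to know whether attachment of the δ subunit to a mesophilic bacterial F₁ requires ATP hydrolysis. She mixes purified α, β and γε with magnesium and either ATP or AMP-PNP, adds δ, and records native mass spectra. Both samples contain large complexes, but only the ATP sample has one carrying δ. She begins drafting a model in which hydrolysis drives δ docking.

**What must she establish before modelling δ docking?**

She must show that both samples contain its binding partner, since δ appears to bind only finished rings. She should assign each largest complex using M(γε) + n[M(α) + M(β)], allowing for tags, bound δ and lost ε. Without δ, two pairs give about 270 kDa and three about 380 kDa.

**If AMP-PNP gives only two pairs, does ring formation need hydrolysis?**

That does not follow. Incorporating the last pair seems sensitive to small differences between ligands, so AMP-PNP can fail where ADP succeeds. Laboratories report mixed outcomes, and she must test her own enzyme.

**Which experiment answers her original question?**

She should assemble the subunits at 3:3:1 for an hour at 4 °C with 2 mM MgCl₂ and 2 mM ATP, ADP, ATPγS or AMP-PNP, alongside a nucleotide-free tube. Keeping the ligands present and the settings identical, she should identify complete rings, verify absences chromatographically, and then add δ. Binding to rings made with ADP would show that docking needs no ATP hydrolysis.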